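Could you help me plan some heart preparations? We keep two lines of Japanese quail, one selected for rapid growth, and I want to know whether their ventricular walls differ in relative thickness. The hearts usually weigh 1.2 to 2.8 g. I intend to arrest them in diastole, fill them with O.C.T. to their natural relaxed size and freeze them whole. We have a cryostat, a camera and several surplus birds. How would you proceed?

Cut your planned fill to half a predicted stroke volume per ventricle. Weigh each heart and calculate the dose in millilitres as 0.5 × 0.175 × M^1.05, with M in grams. That means 0.11 mL at 1.2 g, 0.18 mL at 2 g and 0.26 mL at 2.8 g. Remove anything extra before you freeze.

The natural relaxed size would take about three times as much, and even one full stroke volume can break open the right ventricle as it freezes. The likely cause is medium expanding against a thin wall that can no longer stretch, so the heart may look perfect when you put the syringe down. You only need the cavities to be clearly outlined.

Next, freeze and section hearts from your surplus birds, because the evidence for exactly one half is limited. Inspect the right free wall for splits and escaped medium. Lower the fraction if you see tears, and rule out leakage before raising it for collapsed cavities. Use the fraction you settle on in both lines.

Align each study heart on its long axis before freezing, since slanted cuts make walls look thicker. Cut transversely in 500 micrometre steps, and take calibrated photographs with the specimen still on its holder.

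Moving toward the apex, choose the last two consecutive sections that still contain the muscular right atrioventricular valve. Leave out any torn heart. In both sections, take ten measurements spread along each free wall and average them for that wall.

Finally, measure each section's total area, A, and divide its wall thicknesses by 2 × √(A/π). This equivalent diameter lets you compare the lines even if one has larger hearts. Describe the result as a standardized comparative measure, since it need not match end-diastolic thickness in a living quail.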